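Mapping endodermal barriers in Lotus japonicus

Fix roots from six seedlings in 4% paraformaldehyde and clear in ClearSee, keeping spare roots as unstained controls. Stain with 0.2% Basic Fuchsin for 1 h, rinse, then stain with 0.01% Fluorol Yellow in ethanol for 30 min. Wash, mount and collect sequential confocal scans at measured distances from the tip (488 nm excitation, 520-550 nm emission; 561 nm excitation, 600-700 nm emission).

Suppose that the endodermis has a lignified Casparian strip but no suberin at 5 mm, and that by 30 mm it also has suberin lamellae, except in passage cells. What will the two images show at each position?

Your dyes are roughly 6 mM fuchsin and 0.3 mM Fluorol Yellow, so neither should run out in an ordinary bath. Diffusion across roughly 100–200 µm of cleared cortex should take minutes to tens of minutes, which fits your incubations. Ethanol will remove free fuchsin on a similar timescale, but lignin-bound dye leaves much more slowly. Erasing the strip would require nearly complete loss in 30 minutes, and some dimming is likelier.

Cross-talk would have to rival the true signal to confuse the patterns. Fluorol Yellow is barely excited at 561 nm, and fuchsin emits little at 520–550 nm, so sequential scans should limit leakage to a few percent at most, as a rough estimate. Fuchsin may weakly stain suberin-associated phenolics, but hydrophobic Fluorol Yellow has little affinity for a purely lignified strip.

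At 5 mm, expect the 561 nm image to show the Casparian strip as dots in radial walls or a network in longitudinal view, plus lignified xylem. The 488 nm image should show only background in the endodermis. At 30 mm, the fuchsin strip and xylem persist, while Fluorol Yellow outlines whole endodermal cells, leaving gaps at passage cells, which still have their fuchsin-positive strips.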